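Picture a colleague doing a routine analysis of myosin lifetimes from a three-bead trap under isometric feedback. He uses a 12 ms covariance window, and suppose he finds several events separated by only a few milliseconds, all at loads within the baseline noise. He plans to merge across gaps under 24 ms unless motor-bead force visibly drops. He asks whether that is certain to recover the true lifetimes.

Most people would first accept every detachment that peak-to-peak detection reports, and he is right to question that. Under feedback, a momentary covariance rise can be counted as a release, which shortens the lifetime if myosin is still bound. Such rises have been noted with human β-cardiac heavy meromyosin on one instrument, though why and how often they occur is unknown.

The answer, however, is no. Near zero load, force looks the same whether myosin stays or leaves, so the lack of a drop shows nothing. He could join real rebindings and make the lifetimes too long. Even at higher loads, the merging rule is only a working recipe.

He should return to the unfiltered list and look for short gaps in clearly loaded events. There he can compare force with definite detachments at similar loads, merging gaps under 24 ms only when force holds longer and never returns to baseline. Short events should be removed afterwards. For the gaps near zero load, he should report fits with and without merging, give the fraction merged and state that force cannot decide between them.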